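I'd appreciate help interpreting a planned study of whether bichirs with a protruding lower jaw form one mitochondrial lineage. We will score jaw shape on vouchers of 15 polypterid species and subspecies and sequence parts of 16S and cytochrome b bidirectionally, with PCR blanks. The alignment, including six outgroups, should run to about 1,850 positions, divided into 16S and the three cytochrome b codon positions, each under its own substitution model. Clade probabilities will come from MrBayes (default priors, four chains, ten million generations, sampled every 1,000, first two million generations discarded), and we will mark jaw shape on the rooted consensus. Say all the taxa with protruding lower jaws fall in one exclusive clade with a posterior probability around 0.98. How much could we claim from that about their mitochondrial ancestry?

A posterior probability of 0.98 means that about 98% of the retained trees contain the clade, which measures its support under the chosen models and priors provided that sampling was adequate. A chain could settle in one region of tree space and show a flat likelihood trace while missing another. To overturn this result, however, the missed region would have to hold substantial probability and also break up this particular clade. With only 21 taxa, about 1,850 positions, heated chains and ten million generations, that is unlikely. MrBayes also performs two independent runs by default, so agreement on the clade and an average standard deviation of split frequencies below about 0.01 can be read from the ordinary output.

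Rooting deserves a thought because polypterids have no close living relatives, and long outgroup branches can attach imprecisely. This would alter the conclusion only if the true root lay within the group with protruding lower jaws. Movement among other basal branches would leave that clade intact. The reedfish, if included, offers a useful check, since the root is expected to separate it from Polypterus. Nothing described suggests a root inside the focal group.

The result would therefore justify saying that the sampled bichirs with protruding lower jaws form a strongly supported mitochondrial clade, sharing a more recent maternal ancestor with one another than with any other sampled polypterid. The probability of 0.98 should be reported as conditional on the alignment, models and priors. Because 16S and cytochrome b are inherited together, they estimate a single genealogy, which is exactly the one being asked about. The pattern is also consistent with a single origin of the jaw shape, although establishing that, or the species tree itself, would be a further claim requiring nuclear loci and ancestral state reconstruction.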